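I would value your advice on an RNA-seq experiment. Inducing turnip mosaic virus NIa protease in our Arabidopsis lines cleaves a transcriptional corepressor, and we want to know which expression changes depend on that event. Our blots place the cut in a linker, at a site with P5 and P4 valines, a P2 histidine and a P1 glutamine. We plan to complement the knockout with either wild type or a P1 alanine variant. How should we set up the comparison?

The second valine, at P5, is what catches my eye. Shift your mutant's cut one residue upstream, and that valine becomes P4 while the added alanine becomes a favorable P1′. Both lines might then undergo cleavage, hiding the very genes you seek.

Put alanine at both P2 and P1, and rescan the neighboring registers. Support for this comes from one protein with an unmapped cut, so first confirm that doubly tagged protein yields no fragments, comparing active and inactive protease. Then compare induction responses between wild-type and verified double-mutant lines.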